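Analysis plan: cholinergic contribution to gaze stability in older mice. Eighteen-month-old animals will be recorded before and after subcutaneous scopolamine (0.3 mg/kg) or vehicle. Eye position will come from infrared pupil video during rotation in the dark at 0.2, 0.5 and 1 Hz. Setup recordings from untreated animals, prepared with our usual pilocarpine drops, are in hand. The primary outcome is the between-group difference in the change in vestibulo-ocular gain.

A hasty estimate could mix tracking errors from oversized pupils with real reflex loss, because scopolamine blocks the sphincter receptors through which pilocarpine works. We will therefore also reduce adrenergic drive to the dilator, treating the recorded eye with brimonidine 0.2%/timolol 0.5% alongside pilocarpine. Both arms will receive both preparations at baseline and after injection, so that the drops cannot masquerade as a scopolamine effect. Only sessions prepared this way will enter the analysis. Because comparative pupil measurements are lacking, we will confirm tracking in a pilot and correct calibration for logged pupil diameter.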